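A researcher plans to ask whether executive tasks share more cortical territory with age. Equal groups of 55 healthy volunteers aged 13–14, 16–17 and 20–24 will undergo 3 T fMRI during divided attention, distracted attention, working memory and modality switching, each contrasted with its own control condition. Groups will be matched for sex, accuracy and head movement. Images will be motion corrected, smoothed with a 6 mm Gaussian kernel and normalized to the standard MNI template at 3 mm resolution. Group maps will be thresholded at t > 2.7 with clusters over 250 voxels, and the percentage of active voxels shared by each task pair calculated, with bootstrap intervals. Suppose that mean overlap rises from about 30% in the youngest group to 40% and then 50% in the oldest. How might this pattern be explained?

The most likely explanation is that, with age, different executive tasks draw more consistently on a common set of regions, probably the lateral prefrontal, parietal, anterior insular and medial frontal areas that support general cognitive control. Younger adolescents may recruit this core more weakly or less uniformly, relying more on task-specific regions or individual strategies.

This fits the long maturation of association cortex. Synaptic pruning and myelination continue into the twenties, and practice may encourage people to apply the same processes, such as holding a goal in mind and selecting relevant input, to different problems. Either change would put more of each task's group activation within shared territory. Matching makes differences in accuracy, movement or sex unlikely explanations, and equal group sizes mean that no group reaches threshold more easily through numbers alone.

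One might wonder whether younger brains simply fit the adult MNI template less well. To produce a gap of 20 percentage points, their additional misalignment would have to be substantial relative to the activations being compared. By 13, however, the brain is essentially adult in size and its major folds are long established. Any extra registration error is probably a millimetre or two at most, as a rough estimate, whereas the data have 3 mm voxels, 6 mm smoothing and a minimum cluster volume of nearly 7 mL. Each person's four tasks also undergo the same warp, so their activations move together. Template fit is therefore very unlikely to account for the trend, especially its continuation from 16–17 into adulthood.

Provided that the bootstrap intervals support the group differences, the rise from 30% to 50% indicates that group-level activation for these tasks converges on a shared control network between early adolescence and young adulthood.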